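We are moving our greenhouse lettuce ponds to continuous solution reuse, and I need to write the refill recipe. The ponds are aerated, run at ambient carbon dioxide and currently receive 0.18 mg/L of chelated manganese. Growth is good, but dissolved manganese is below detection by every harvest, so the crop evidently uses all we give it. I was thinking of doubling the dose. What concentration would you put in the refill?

Keep the present dose until you have tissue results. Lettuce can have enough manganese even when none is detectable in the pond. Also, between none and over half of what disappears may not be in the crop, roots included, despite chelation and stable pH. Depletion therefore only caps uptake, and no fixed discount converts it into demand.

1. Harvest representative plants, and dry, weigh and analyze their mature leaves, young leaves and roots separately.
2. Add up dry mass × manganese concentration for the three parts. Divide by total dry mass to get the whole-plant concentration.
3. Choose a target, going higher only if the tissue results show a need.
4. Set refill (mg/L) = target whole-plant concentration (mg/g) × dry mass produced per liter transpired, about 3 g/L in your conditions. For illustration, a target of 0.05 mg/g gives 0.15 mg/L.

This formula covers what the plants incorporate, and your ponds' losses are still unknown. Retest tissue over successive crops, since manganese levels can be lower with reuse, and reduce any elements that accumulate in the water.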